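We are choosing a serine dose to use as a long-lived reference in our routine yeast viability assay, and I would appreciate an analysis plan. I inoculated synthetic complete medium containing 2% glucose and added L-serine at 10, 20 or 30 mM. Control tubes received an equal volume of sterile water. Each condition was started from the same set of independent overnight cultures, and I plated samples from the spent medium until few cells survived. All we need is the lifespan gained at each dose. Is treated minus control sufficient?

That subtraction gives the quantity you want.

At these concentrations, the thing to check is what went into the control tubes. When the control is D-serine, it can prolong survival in its own right at 10–30 mM, even though it cannot stand in for L-serine as a nutrient. Treated minus control then measures only the advantage of one isomer over the other. Your controls received water, so they provide an untreated baseline, and the difference is the total benefit of adding L-serine.

First, correct each colony count for dilution and plated volume. Use plates with well-separated colonies, and average duplicate plates so that every tube contributes one value per sampling day.

Second, set each tube's viable count on a common early stationary-phase day to 100%. Plot the later counts relative to it, and check your records for contamination or marked evaporation.

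Third, calculate each tube's mean lifespan as the area under its fractional survival curve. For every interval between samples, multiply the number of days by the average of the two surviving fractions, then add the intervals together. Flag any late rise in counts, since regrowth can inflate the estimate.

Fourth, subtract the lifespan of the water tube from that of each supplemented tube started from the same overnight culture. Average these paired differences at each dose and report their 95% confidence intervals. If you want formal tests, allow for making three comparisons against a shared control.

Fifth, choose the lowest dose that separates clearly and consistently from water while letting the assay finish in a convenient time. Confirm it with a fresh batch of medium before adopting it.

Describe the result as the gain in mean chronological lifespan over untreated cells, and record the strain and medium with it. A routine reference needs a reproducible gain, which your design can establish.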